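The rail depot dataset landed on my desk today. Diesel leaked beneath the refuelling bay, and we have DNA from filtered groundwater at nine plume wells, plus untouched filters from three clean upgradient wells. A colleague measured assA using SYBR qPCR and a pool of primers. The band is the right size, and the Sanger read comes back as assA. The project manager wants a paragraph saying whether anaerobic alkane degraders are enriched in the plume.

Before writing anything, I need to know how much of that signal is assA. A primer pool can copy unrelated genes, and the dye counts them all. A gel cannot distinguish fragments of similar length, while Sanger sequencing conceals a crowd of rare ones. Both could look fine with most distinct sequences unconfirmed, so I cannot call these counts conservative.

First, I will extract and run the upgradient filters. Clean water can give substantial apparent counts, and plume values near that level will not establish enrichment.

Next comes the decisive work, which is deep sequencing of products from high, low and upgradient wells. Every primer gets an adapter, and the pool keeps its qPCR proportions. I will merge and quality-filter the reads, cluster at about 97% identity, and search a general nucleotide database, where unrelated genes can be recognised.

My starting threshold will be 70% identity and coverage against known assA. I must read the annotations too, since a strong hit may be another gene. Candidates then go into a tree with verified references and pyruvate formate lyase as the outgroup.

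After labelling clusters as target, off-target or unresolved, I will calculate f = target reads / total quality-filtered reads for each well, with and without unresolved reads counted as target. Multiplying apparent copies by f shows whether the plume still stands above background. It is only a sensitivity check, because purification and reamplification alter proportions. If the contrast disappears or f is low, I will redesign the primers around confirmed depot sequences and retest.

Today's paragraph can report only apparent copies that may be inflated. They are not a strict ceiling either, given extraction losses and missed variants. I will also request alkylsuccinate measurements, because genes show only potential. The two do not always occur together, and the absence of either would not exclude degradation.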